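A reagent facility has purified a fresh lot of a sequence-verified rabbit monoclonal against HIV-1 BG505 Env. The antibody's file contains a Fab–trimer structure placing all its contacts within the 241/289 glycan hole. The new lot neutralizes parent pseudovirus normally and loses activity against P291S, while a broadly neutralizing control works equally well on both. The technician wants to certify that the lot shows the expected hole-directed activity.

Neutralization requires binding, so obstructing an epitope raises IC50 and lowers retained activity, defined as 100 × parent IC50 / mutant IC50. P291S adds glycan 289 and disrupts binding at two neighboring sites, the hole and C3/V4. For an unmapped sample, a low value therefore has two explanations, and resolving them requires separate 241, 289 and 465 knock-ins plus C3/V4 mutants. This lot, however, contains one antibody already structurally located at the hole, which eliminates the C3/V4 explanation. The ordinary reading follows. Confirm that retained activity is below 50% and certify the lot.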